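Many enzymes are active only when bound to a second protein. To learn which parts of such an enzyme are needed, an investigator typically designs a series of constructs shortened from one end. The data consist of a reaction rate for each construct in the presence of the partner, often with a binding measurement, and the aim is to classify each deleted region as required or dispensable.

The customary procedure is to purify the proteins separately and mix them, but this can make a dispensable region appear essential. A partner may double as a chaperone, which a shortened enzyme needs from synthesis onward. Supplied later, it may bind without restoring activity. Successful reconstitution of the intact enzyme therefore does not validate the truncations.

Co-express every construct with the partner, including full length. Purify through a tag on the enzyme's unaltered end, discard aggregates by gel filtration, and quantify both proteins. Assay these complexes beside the mixed preparations with saturating partner, using partner alone and a co-expressed inactive mutant as controls. Express each initial rate per enzyme as a fraction of that for full-length enzyme made the same way.

Activity by both routes marks a region as dispensable in vitro. Activity only after co-expression suggests that it aids assembly and shows that catalysis can proceed without it. Failure by both suggests a true requirement, provided a soluble, unaggregated complex formed. How often the routes disagree is unknown, so compare them for each construct.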